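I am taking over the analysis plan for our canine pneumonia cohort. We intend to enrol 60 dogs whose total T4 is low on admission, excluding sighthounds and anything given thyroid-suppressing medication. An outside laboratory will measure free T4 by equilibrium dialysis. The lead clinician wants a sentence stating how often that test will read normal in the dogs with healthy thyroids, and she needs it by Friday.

First I must ring the laboratory for its results in sick euthyroid dogs with low total T4, obtained with the kit and reference interval we will use. Those dogs should be about as ill as ours. The same sera can be classified very differently when measurement conditions change, and the small literature conflicts without a settled explanation, so borrowed numbers need checking.

An overall rate for sick dogs would be too optimistic, because animals with normal total T4 nearly always pass. If that is all they hold, I will calculate p = 1 − f/t from the fractions with low free T4 (f) and low total T4 (t). Supposing f were 0.15 and t were 0.30, an apparent 85% would become 50%. This requires high values to be rare and low free T4 to be confined to dogs with low total T4.

If nothing arrives by Friday, my sentence will give a range of roughly 40% to almost 100%. The plan also needs repeat testing after recovery, two to four weeks after discharge, since a low admission result cannot tell me who is hypothyroid.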